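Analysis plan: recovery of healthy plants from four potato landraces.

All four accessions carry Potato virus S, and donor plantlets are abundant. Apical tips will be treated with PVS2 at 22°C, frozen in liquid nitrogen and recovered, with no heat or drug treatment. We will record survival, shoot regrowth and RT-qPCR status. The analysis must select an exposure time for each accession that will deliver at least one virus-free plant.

Virus S is unusually hard to remove, and exposures favoring regrowth probably protect infected cells near the meristem. We will therefore pilot 120, 135 and 150 minutes and select the prolonged exposure leaving about 3–5% of frozen tips with organized shoots, disregarding mere survival. Short exposures will be ineligible however poorly tips regrow, because they are not expected to clear the virus. The same applies to moderate extensions and unfrozen tips. Since this target is provisional, success requires negative RT-qPCR at three months and after three further months in the greenhouse.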